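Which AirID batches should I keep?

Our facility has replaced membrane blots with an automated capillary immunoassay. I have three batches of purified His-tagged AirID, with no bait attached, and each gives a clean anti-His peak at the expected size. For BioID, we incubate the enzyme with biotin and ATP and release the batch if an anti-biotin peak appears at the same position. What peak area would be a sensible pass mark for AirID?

Base your pass mark on the labelling of a separate protein carrying an AviTag. BioID and TurboID biotinylate themselves, but unfused AirID normally shows no detectable self-labelling even when active. Moving to capillaries does not change that chemistry, so your current rule could reject three good batches.

Pick an unbiotinylated AviTag protein that resolves well from your anti-His peak. Incubate it with each batch, biotin and ATP, and prepare one more reaction without enzyme. Then integrate the anti-biotin peak at the substrate's size. A signal clearly above the no-enzyme reaction demonstrates catalysis. If every batch fails, check the biotin and ATP before discarding anything.

Wild-type BirA would pass too, so your users must still show that their bait fusion labels a known partner, with free AirID and a non-binding protein as controls. Their fusions may well become biotinylated, unlike your stocks.

The evidence for absent self-labelling is limited and comes from conventional blots. An enzyme-only capillary will tell you whether your instrument picks up a trace, but it should not decide release.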